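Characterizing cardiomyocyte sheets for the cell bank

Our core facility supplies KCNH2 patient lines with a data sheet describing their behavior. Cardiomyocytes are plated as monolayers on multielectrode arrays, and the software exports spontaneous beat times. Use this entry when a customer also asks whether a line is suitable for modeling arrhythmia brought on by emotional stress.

1. Never reject a line on isoprenaline alone. It can regularize beating while bypassing sympathetic neurons that KCNH2 variants make hyperactive.
2. Fuse same-line sympathetic organoids to the sheets to supply that trigger.
3. Apply 100 nM atropine to block muscarinic effects, then 30 µM nicotine to excite the neurons.
4. Compare interval standard deviation with baseline over the first 30 seconds, because responses wane. Propranolol resistance does not exclude neuronal involvement.
5. Check that innervated healthy sheets accelerate and neuron-free sheets do not, since this ring procedure is unproven in monolayers.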